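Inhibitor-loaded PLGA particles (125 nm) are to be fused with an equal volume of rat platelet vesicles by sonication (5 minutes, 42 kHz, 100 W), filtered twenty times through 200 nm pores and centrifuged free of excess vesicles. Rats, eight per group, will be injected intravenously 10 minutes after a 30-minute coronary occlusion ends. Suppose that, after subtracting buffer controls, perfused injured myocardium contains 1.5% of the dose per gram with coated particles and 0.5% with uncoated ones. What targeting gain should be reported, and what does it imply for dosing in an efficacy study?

The ratio of the two uptake values is 1.5 divided by 0.5, or three. Buffer subtraction removes tissue background, and perfusion removes most particles still in the blood, so this reasonably compares retention in injured myocardium.

One concern is that sonication and repeated filtering could strip or denature the platelet proteins responsible for homing. However, brief bath sonication and extrusion are ordinary coating methods that generally preserve membrane proteins, provided the sample stays cool. More decisively, the 1.5% was measured with particles that had already undergone both treatments. Any damage is included in that figure, so it might limit the best achievable gain but cannot invalidate the observed one.

Processing could also release some inhibitor, leaving coated particles with less drug per milligram. Erasing the advantage would require losing about two thirds of the payload, which is unlikely for a well-encapsulated compound during brief handling. Basing doses on the drug content of the finished particles accounts for smaller losses.

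The result should be reported as a threefold targeting gain over uncoated particles, an increase of one percentage point of the dose per gram at the sampled time. Assuming proportional uptake and similar release, about one third of the inhibitor dose should give the same myocardial delivery, while an equal dose should deliver about three times as much. The efficacy study should compare both formulations at equal inhibitor doses and add a coated arm at one third of that dose, since tripled delivery need not triple protection.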